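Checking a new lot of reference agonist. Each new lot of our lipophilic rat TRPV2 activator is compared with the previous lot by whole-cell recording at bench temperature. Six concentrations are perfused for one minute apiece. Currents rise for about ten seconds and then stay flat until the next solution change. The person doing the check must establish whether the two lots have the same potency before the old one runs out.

1. Keep the rig at bench temperature. Priming near 60 °C and then recording at 42 °C is useful when a weak, barely soluble agonist gives small responses that keep climbing for minutes. This activator levels off in seconds, so the ordinary application already captures steady state.
2. Alternate lots on the same day, using a fresh coverslip each time. This keeps culture differences and earlier drug exposure from looking like lot differences.
3. Obtain a steady baseline and perfuse from low to high concentration. Measure the flat end of each response and subtract the baseline to remove standing current.
4. Fit each cell with I = Imax/[1 + (EC50/c)^h], taking c as concentration and h as the Hill slope. Compare lots at the same voltage, since apparent potency can depend on it.
5. Confirm that the upper concentrations approach a maximum, because the EC50 is otherwise poorly defined. Include a vehicle run to reveal drift.
6. Log the EC50 ratio, its confidence interval and the temperature, so the lot can be judged against the lab's acceptance range.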